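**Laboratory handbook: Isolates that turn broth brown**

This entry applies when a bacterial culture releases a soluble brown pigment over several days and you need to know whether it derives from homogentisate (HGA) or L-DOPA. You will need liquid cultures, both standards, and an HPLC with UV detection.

1. **Locate the start of browning**, by eye or by filtrate absorbance at 400 nm. Published hours may not transfer, and the evidence comes mainly from one strain.
2. **Collect at first colour, without waiting.** This step matters most, because HGA can almost disappear within half a day while darkening continues. If possible, bracket onset at intervals of 12 h or less.
3. **Clear and preserve the sample.** Spin at 16,000 × g for 10 min, add 100 µL glacial acetic acid per mL of supernatant, respin, and keep at −20°C. Acid slows oxidation.
4. **Dilute threefold** in 10 mM acetic acid and filter (0.45 µm) to protect the column.
5. **Separate 20 µL** on C18 (4.6 × 250 mm, 5 µm) with 10 mM acetic acid and methanol (90:10) at 1 mL/min. Read HGA at 290 nm and L-DOPA at 260–280 nm.
6. **Spike with standards**, since retention times vary.
7. **Resample earlier if brown broth lacks HGA.** L-DOPA alone proves little, as unpigmented cultures can contain it.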